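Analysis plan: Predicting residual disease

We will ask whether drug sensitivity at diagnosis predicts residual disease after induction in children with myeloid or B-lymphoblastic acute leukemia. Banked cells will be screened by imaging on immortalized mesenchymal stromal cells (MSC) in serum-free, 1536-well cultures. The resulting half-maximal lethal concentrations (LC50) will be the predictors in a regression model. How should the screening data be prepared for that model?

Only LC50 values from cocultures without strong stromal detachment will enter the model. Leukemia samples can lift the monolayer, making potency estimates untrustworthy, while stroma-only controls remain intact. A reviewer blinded to outcome will therefore examine coculture images before dosing and at readout for holes and dense mixed clumps.

Strongly detached samples will be rerun, with one aliquot divided between fresh and conditioned medium on one plate. Separate MSC dishes at 70% confluence will be rinsed with PBS and incubated in AIM-V for three days. The collected, centrifuged medium will be used directly to suspend freshly thawed cells, and 5,000 cells in 2 µL will be added to 4 µL per well. Replicate cocultures and matching stroma-only wells will be imaged at 24 and 96 hours.

This markedly reduces, but does not eliminate, detachment in myeloid samples. For lymphoblastic samples it is the first remedy to try, and the paired wells will determine whether it works.

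Intact cultures from either medium will be eligible, since their potencies agree where both layers hold. Persistent strong detachment will be recorded as missing data.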